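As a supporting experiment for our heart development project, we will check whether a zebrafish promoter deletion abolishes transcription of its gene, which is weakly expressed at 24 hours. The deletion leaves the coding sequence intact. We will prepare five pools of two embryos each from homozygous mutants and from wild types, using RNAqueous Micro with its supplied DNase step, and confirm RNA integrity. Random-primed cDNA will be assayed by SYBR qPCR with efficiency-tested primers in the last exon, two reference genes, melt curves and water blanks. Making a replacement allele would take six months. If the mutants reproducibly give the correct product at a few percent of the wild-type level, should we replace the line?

The decision depends on whether a small amount of correct product demonstrates residual transcription. Primer dimers are excluded by the product's identity, and reagent contamination would appear in the water blanks. Integrity checks, tested efficiencies and two reference genes make degradation or unequal loading poor explanations. Maternal RNA from heterozygous mothers could persist, although most is cleared well before 24 hours.

The remaining question is what else could serve as template. Both primers lie in the last exon, which the deletion leaves intact, so mutant genomic DNA gives exactly the same amplicon and melt curve as cDNA. Water blanks contain no embryo DNA and cannot reveal this. The supplied DNase step reduces DNA but does not guarantee its removal.

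The amount needed is small. Every cell carries two copies of the locus, while a weakly expressed gene, especially one confined to a few tissues, may average one transcript per cell or fewer across the embryo. Taking one per cell for illustration, survival of just 1% of the DNA would give about 2% of the wild-type signal, and more if reverse transcription is inefficient. Identically processed pools would carry similar residues, so the result could recur in all five. Abundant reference transcripts would be essentially unaffected. A completely silent allele could thus produce precisely the proposed observation.

Real transcription from an alternative start site or by read-through is also possible, but the assay as planned cannot distinguish it from DNA. Each RNA sample should therefore be run with a matched control lacking reverse transcriptase. Similar signals with and without the enzyme would indicate DNA carryover, whereas a signal appearing several cycles earlier with the enzyme would establish residual RNA, whose importance could then be judged against this experiment's supporting role.

The line should not be replaced on the proposed result alone. There is a substantial risk of spending six months on a DNA artifact, so it should be kept while the no-reverse-transcriptase controls are run.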